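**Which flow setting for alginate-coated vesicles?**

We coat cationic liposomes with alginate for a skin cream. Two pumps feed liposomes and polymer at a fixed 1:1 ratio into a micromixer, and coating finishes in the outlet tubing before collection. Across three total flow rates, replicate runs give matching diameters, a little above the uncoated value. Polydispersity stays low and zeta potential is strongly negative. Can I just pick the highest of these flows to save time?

**Best answer**

Yes, use the highest flow you tested.

There is a setup in which I would distrust that agreement: dripping charged liposomes into a beaker of oppositely charged polymer. There, the earliest vesicles reverse their charge and are thought to stick to bare ones added afterward. Several slow feeds can then yield equally aggregated products, and you need to try an almost instantaneous addition into well-stirred excess polymer before calling rate irrelevant.

Your streams, however, meet in a micromixer, and coating is complete before collection. Each portion of liposomes gets its own fresh polymer and is carried away. Bare vesicles never enter a pool of coated ones, however long the run lasts. The modest size increase and low polydispersity also fit ordinary coating, so a rapid injection test would add nothing to this decision.

Hold the concentrations and flow ratio fixed, discard the startup volume, and compare each lot's size and polydispersity with the uncoated stock. Use zeta potential to confirm adsorption. Recheck if you change the mixer or leave the tested flow range.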